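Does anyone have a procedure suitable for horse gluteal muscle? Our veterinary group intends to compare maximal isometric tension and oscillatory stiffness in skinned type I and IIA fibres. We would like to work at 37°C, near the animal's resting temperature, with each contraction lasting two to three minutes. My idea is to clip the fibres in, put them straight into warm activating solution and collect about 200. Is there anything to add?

**Best answer:** Change the preparation, and try it on a small batch before committing 200 fibres.

In vastus lateralis from healthy older people, type I and IIA fibres last through roughly three minutes of maximal isometric activation at 37°C, given fixed ends, an initial cool contraction and very small oscillations. About 95% are usable. Under other protocols IIA fibres can deteriorate when warm, which in your comparison would leave a selected set of fast survivors. Retreating to a cold bath would give up the temperature you care about.

Which feature provides the protection is unsettled, so borrow all of them:

1. Mix the activating solution: BES at 20 mM, creatine phosphate at 15 mM, EGTA, ATP and phosphate at 5 mM each, dithiothreitol and free magnesium at 1 mM each, and creatine kinase. Use pH 7.0, pCa 4.5 and ionic strength 175 mEq.
2. Place clips on two glutaraldehyde-fixed spots 1–2 mm apart, and adjust sarcomere length to 2.65 µm.
3. Start at 15°C with 30 seconds in pre-activating solution (0.5 mM EGTA, pCa 8). Contract the fibre once, relax it and reset its length.
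4. Ramp to 37°C in 1–2 minutes, re-zero the transducer, pre-activate and activate.
5. Take plateau tension, then oscillate by 0.05% of length over 3–200 Hz, for no more than four sweeps of around 40 seconds.
6. Monitor tension around each sweep. Count a poor curve fit, or a loss exceeding 10% of starting tension in that solution, as a failure.

Horse muscle lies outside the established range, so include about 20 IIA fibres in the first batch. Type everything by SDS-PAGE, failures included, or you will not see which type you are losing. If more than two IIA fibres fail, review your preparation, then try extra fibres, shorter contractions or a cooler bath. My working expectation is two failures or fewer, and on that result you should collect the full set at 37°C.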